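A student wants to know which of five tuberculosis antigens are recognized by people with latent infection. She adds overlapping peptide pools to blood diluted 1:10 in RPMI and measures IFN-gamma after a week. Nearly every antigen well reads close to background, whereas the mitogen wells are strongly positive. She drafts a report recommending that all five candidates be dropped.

**1. Is her recommendation justified?**

No. Peptides probably degrade in whole blood before they can sustain a week-long response, so recognized antigens can look negative. Mitogen cannot reveal this loss.

**2. What should she change?**

She should repeat the cultures with low-endotoxin recombinant proteins at 5 µg/mL, saving her pools for overnight assays or isolated mononuclear cells.

**3. How can she check this explanation?**

Findings are limited and laboratories disagree, so she should compare both formats of a known antigen, overnight and at seven days, in infected and unexposed people. Peptide responses that appear only overnight suggest an artifact.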